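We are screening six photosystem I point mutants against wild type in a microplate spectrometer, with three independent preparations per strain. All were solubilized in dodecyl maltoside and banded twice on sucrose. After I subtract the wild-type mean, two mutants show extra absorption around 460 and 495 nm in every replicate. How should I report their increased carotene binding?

Hold that claim until the bands have survived further purification. Twice-banded photosystem I can still carry loose carotenoid, and a surplus in a mutant gives just this positive signal. A strain may carry over more every time, so agreeing replicates cannot exclude it. HPLC would count the surplus too.

Read an aliquot of each preparation now. Mix the rest with an equal volume of sucrose-free buffer and reband it on 10–30% sucrose with 0.05% dodecyl maltoside, including wild type in every spin. Stronger detergent risks removing integral pigments. Collect the same oligomer throughout and reread with the same plate type, fill volume and settings, using matched blanks.

For each baseline-corrected well, calculate N × A(λ)/Q, where N is chlorophylls per monomer and Q is the area over 550–750 nm. Plot each mutant's difference from wild type before and after rebanding.

Bands that disappear while the red region holds steady were loose pigment. Bands that weaken need another spin, and an altered red difference suggests damage or free chlorophyll. Report increased binding only for stable bands that exceed wild-type scatter and are confirmed by pigment analysis after rebanding.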